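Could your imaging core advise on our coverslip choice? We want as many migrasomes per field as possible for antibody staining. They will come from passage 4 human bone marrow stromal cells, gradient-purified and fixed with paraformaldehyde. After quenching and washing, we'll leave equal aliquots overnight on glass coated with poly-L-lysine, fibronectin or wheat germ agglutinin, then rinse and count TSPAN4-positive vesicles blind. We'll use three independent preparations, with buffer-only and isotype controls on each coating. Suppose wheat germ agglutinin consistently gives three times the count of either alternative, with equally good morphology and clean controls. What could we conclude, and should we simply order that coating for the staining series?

By the time your migrasomes reach the glass, they have been separated from the cells, fixed and quenched. Nothing on the coverslip can make new ones, and fixed vesicles are unlikely to bud or fuse overnight. With equal aliquots, the main alternatives are that a vesicle sticks, stays in suspension or comes off in the rinse. Losses during purification occur before the split and affect all three coatings alike.

Wheat germ agglutinin binds sialic acid and N-acetylglucosamine on surface glycans, which largely survive paraformaldehyde. Fibronectin capture depends on integrins that fixation may disable, and fixation also alters the surface chemistry on which poly-L-lysine acts. A threefold advantage is therefore plausible. It might not carry over to unfixed material, but you will be staining fixed material.

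Could the extra spots be something else? The lectin could bind glycosylated antibodies or contribute fluorescent specks, but clean isotype and buffer-only controls on that same coating argue against both. Breaking vesicles into fragments would raise the count, but should give visibly smaller or damaged objects, and your morphology is equally good. The same observation argues against the gain coming from small TSPAN4-positive contaminants, particularly after gradient purification. Blind counting and three independent preparations make observer bias or one lucky batch unlikely.

The lectin might also favour vesicles rich in particular glycans. That would matter if you were estimating the proportions of migrasome subtypes, but your aim is plenty of objects to stain, and any coating can be selective. As for antibody access, the lectin sits beneath the vesicles, and your counts already come from successful immunostaining, so the comparison has tested retention through the kind of handling you intend to use.

On that result, you could conclude that wheat germ agglutinin leaves about three times as many stainable, morphologically sound TSPAN4-positive vesicles per field from your fixed preparations. You do not need to establish whether it captures more initially or loses fewer during rinsing, since either serves your purpose. Order that coating for the staining series.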